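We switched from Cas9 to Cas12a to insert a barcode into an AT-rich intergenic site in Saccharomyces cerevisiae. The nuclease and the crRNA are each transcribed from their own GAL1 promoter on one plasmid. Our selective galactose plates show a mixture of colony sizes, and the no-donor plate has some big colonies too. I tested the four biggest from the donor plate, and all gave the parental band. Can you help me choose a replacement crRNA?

Calling this crRNA inactive could mean discarding a working guide, because you sampled the colonies least likely to be edited. Duplicate GAL1 promoters can recombine whether the nuclease is Cas9 or Cas12a. The resulting plasmid probably still passes selection but no longer cuts, allowing big colonies with or without donor. Cells that keep the full system grow more slowly, even when the insertion is neutral.

Before ordering anything, return to the donor plate at four to five days of growth at 30°C. Choose twelve small colonies with plenty of room around them, and label them by size before streaking. Run PCR from outside both homology arms, alongside several more big colonies to gauge the difference for your construct. Sequence only those with a clean insertion band.

Use the fraction p of small colonies that are positive to plan further picks: ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of at least one. Cure confirmed clones and check that normal growth returns. If the small colonies also keep coming up negative, revisit the crRNA and donor.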